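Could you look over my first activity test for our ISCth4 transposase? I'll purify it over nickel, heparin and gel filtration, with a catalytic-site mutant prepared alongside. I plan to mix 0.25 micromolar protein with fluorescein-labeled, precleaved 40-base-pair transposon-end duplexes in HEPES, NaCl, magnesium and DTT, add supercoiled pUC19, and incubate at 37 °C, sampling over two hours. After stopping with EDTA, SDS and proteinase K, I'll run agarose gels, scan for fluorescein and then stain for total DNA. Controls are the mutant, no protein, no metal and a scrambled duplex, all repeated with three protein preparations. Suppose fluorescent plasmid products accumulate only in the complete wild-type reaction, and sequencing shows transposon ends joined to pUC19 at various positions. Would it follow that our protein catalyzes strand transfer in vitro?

Fluorescence at a plasmid position tells you that labeled DNA is migrating with pUC19, so the question is whether anything besides strand transfer could put it there. A transposase could simply hold the duplex and plasmid together, but SDS and proteinase K should destroy that bridge. Free duplex runs far ahead of the plasmid, and scanning before staining prevents the total-DNA dye from being mistaken for fluorescein.

A contaminating activity deserves more thought. A host nuclease could nick or linearize pUC19, mimicking products on the stained gel, but that alone would not attach the label. Ligases need ATP or NAD, neither of which you supply. Any carried-over charged ligase or topoisomerase should also appear in the mutant preparation and would have little reason to favor transposon ends over scrambled DNA. Dependence on the catalytic site, metal and end sequence across three preparations makes contamination a poor explanation.

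Sequencing could produce misleading junctions through template switching or library ligation. However, those artifacts could not create the fluorescent plasmid products you see before any amplification. Together, the gel and the junctions at various positions support covalent joining by independent means. Although ISCth4 comes from a thermophile and may be slow at 37 °C, that would only complicate a negative result.

The remaining issue is scope. Precleaved ends bypass donor cleavage and formation of the circular intermediate expected for this family, and joining a single end is enough to label a plasmid. The result would therefore not by itself establish concerted two-end insertion or complete transposition. Your claim requires neither, since joining one transposon end to target DNA is already strand transfer.

Yes, with those results I would be highly confident that your protein catalyzes strand transfer in vitro under these conditions. The risk of another explanation surviving both the controls and the junction sequences is small, and I would go ahead as planned.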